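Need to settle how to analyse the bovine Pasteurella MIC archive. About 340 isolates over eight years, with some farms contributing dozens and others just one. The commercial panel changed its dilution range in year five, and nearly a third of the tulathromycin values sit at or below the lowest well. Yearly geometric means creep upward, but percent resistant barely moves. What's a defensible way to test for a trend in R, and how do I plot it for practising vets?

Use interval-censored regression on log2 MIC, with year as a predictor and farm as a random intercept. Code each result as an interval between dilutions, left- or right-censored at its own panel's limits. In brms, that is `y | cens(censoring, upper) ~ year + (1 | farm)`. Exponentiating the slope in base two gives the annual fold change.

The creep could be a panel artefact, so refit with all years collapsed to the shared range, then with a panel term, and without the biggest farms. If it survives, MICs are probably rising below the breakpoint, which is compatible with flat resistance.

For vets, plot yearly stacked bars of MIC categories over the shared range, with resistant isolates in red. Label sample sizes and mark the panel change.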